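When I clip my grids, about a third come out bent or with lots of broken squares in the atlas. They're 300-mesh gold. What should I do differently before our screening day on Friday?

Most likely the grids aren't sitting flat in the ring when you press. Gold is soft, so a rim caught on the ledge buckles easily.

- Check under a magnifier that the ring is flat and the grid is centered in its recess. Nudge it in by the rim.
- Make sure the C-clip sits level at the tool's mouth. Hold the tool vertical and press once, gently, without leaning on it.
- Precool tools until the bubbling subsides, and swap frosted ones for dry ones, since ice prevents proper seating.
- Grip only the rim with undamaged fine tweezers, and lift straight out of the box slot.

Before Friday, clip five or six spare grids at room temperature, inspecting them before and after, then repeat cold. Damage when warm points to technique or a faulty tool, so try another tool. Damage only when cold suggests frost or poor visibility. Inspect your frozen grids before clipping too, because they may be bending during blotting or transfer. Torn foil on flat grids calls for less blot force.

For this session, freeze a few extras and clip the best last. Copper or 400-mesh grids are a sturdier fallback if your sample allows. Don't load anything visibly bent or with a protruding clip, as it can jam the autoloader.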